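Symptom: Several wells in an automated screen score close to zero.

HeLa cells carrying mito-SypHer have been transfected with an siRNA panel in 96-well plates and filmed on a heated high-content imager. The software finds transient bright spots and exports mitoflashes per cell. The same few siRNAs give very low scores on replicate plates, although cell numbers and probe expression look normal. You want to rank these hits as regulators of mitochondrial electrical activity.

Make the software detect events in a TMRM channel acquired alongside SypHer. A bright spot is only the pH response to a depolarization, so your present score treats a well that has lost the response like one that has stopped depolarizing.

Rerun hits and controls starting with 4 nM TMRM. Stay on each field and capture both colors at least every second, even if that means fewer wells. Segment sharp, reversible TMRM decreases with a noise-based threshold, merging regions that fall synchronously. Transfer those masks to SypHer, reject focus shifts, and flag above-noise increases beginning within one frame.

Export two columns per cell: events per minute, and flagged events divided by total events. Leave the second blank when there are no events. Rank them separately, as initiation hits and pH response hits, once you have roughly 60–200 events per siRNA from at least three runs. Exclude wells that are apoptotic or too depolarized to retain dye.

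Evidence across laboratories is mixed. Validate your imager by confirming that untreated wells have around 90% or more of their events flagged.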